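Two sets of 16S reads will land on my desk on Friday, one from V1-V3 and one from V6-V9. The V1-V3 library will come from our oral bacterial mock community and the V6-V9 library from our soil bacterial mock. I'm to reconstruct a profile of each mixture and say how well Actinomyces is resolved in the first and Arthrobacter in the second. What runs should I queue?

Seeing those regions together reminds me that jointly reconstructing them from one mock leaves some species more ambiguous than their better region does. But these libraries come from different mixtures. Each community has just one region, so there will be no joint fit in which to lose resolution.

I'll filter the reads and reconstruct each sample in the ordinary way, then summarize by species. That means queuing two runs, and reporting Actinomyces from the oral V1-V3 result and Arthrobacter from the soil V6-V9 result.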